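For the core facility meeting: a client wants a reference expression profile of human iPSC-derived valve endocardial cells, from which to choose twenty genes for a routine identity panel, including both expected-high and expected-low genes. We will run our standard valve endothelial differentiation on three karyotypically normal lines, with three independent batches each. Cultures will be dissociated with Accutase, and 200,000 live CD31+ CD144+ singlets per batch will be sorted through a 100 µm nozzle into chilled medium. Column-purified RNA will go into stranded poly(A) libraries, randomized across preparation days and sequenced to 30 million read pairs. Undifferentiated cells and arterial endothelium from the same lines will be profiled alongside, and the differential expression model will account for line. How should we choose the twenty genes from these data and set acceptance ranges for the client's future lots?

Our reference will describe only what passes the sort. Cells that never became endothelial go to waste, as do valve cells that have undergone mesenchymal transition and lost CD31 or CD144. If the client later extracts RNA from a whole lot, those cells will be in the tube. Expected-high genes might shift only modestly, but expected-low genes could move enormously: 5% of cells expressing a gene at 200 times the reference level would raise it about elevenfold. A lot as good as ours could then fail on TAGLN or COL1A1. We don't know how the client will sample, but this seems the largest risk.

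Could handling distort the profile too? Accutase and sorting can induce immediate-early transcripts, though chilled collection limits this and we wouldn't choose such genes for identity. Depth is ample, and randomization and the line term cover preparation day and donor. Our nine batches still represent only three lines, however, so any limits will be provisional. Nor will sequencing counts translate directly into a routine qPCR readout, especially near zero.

The same mixture arithmetic applies inside the gate, where it could matter even more. Is everything we collect actually valve endocardium? Vascular endothelium also carries CD31 and CD144, and the protocol's name doesn't establish purity. If a fifth of our cells were vascular, a gene tenfold higher in them would read 2.8 times its true endocardial level. We would build contamination into the specification, and bulk comparison with arterial cells couldn't distinguish that from modest expression in every cell.

We'll therefore profile the sorted batches at single-cell resolution, identify endocardial and vascular clusters against human fetal heart data, and build each batch's reference from its endocardial cells alone. We'll choose twelve consistently high genes and eight low vascular or pluripotency genes. The same data will guide a surface-marker sort, whose enrichment we'll verify before measuring that fraction on the client's assay. Those measurements will set provisional prediction intervals for high genes and upper limits for low genes, allowing for twenty comparisons and applying only to identically prepared lots.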